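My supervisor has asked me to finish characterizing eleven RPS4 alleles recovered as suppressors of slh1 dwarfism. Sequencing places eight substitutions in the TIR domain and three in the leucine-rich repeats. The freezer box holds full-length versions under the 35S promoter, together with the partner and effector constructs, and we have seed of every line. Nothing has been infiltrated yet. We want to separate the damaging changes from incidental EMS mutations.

Eight changes lie in the TIR domain, yet every RPS4 construct in the box is an overexpressed whole receptor. In that format, a TIR mutant can look healthy when paired with its partner. Abundant protein may make up for a partial defect, or the complex may signal differently from the isolated domain. Either way, I need to see the domain working alone.

I'll clone those eight into the autoactive fragment, residues 1–250, with GFP at the C terminus. The three repeat substitutions fall outside it, so they get only full-length tests and genetics.

Each fragment goes into Nicotiana tabacum with no partner or effector, sharing a leaf with the wild-type fragment and plain GFP. I'll score at about three days and repeat on independent plants.

All eleven whole receptors get two mixtures, one with RRS1-SLH1 and one with RRS1 plus AvrRps4. Wild-type RRS1 must stay out of the first, or it will suppress the autoactivity. I'll collect immunoblot samples from both formats while the tissue is intact, so that I don't confuse missing protein with failed signaling.

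The scoring rule matters most. If protein is normal and death is consistently reduced in either format, the allele is impaired. Two failures make the firmest case, but a silent fragment with a lethal whole receptor still goes down as a TIR signaling defect. A TIR change becomes a possible passenger only by passing both.

It isn't established that every fragment defect matters in the plant, so I'll add a neutral variant if I can find one. I'll also cross discordant lines and possible passengers to the rrs1 knockout and the double knockout. With slh1 recessive, a causal RPS4 change should give stunted offspring expressing defense genes in the former cross and healthy offspring in the latter.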